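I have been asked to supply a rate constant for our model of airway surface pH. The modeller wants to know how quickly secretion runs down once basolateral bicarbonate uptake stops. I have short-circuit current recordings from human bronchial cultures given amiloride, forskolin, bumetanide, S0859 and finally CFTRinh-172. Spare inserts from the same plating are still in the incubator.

The model will inherit any error in my fit. In these cultures S0859 evokes a small, transient rise that survives CFTR block. CaCCinh-A01 inhibits it, suggesting calcium-activated chloride channels, although the evidence is only pharmacological. The decline after bumetanide is modest, so fitting from addition could distort the rate and create a delay that we might mistake for a cellular bicarbonate reserve.

I will first give the spare inserts amiloride, CFTRinh-172, forskolin and bumetanide, then S0859 or vehicle, and time the rise. Excluding that interval from my recordings, I can fit I(t) = I∞ + A·exp(−t/τ), with plateau I∞ and amplitude A.

If the blocked trace returns to baseline, I can cross-check by subtracting its baseline-corrected response. That is approximate, since CFTR block changes chloride's driving force. If it settles lower, subtraction would erase real inhibition.

Provided τ holds steady with later starts, I will hand over 1/τ, labelled as an apparent rate that includes drug access. If the rise covers most of the decline, the modeller gets only plateau inhibition.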